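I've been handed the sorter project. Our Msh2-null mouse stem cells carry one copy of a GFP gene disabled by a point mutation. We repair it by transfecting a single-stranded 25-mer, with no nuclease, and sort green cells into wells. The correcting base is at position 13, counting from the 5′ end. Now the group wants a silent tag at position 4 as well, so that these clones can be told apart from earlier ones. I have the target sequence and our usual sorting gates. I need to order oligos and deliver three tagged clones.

My first thought is to type in the tag and order as usual. But green only tells me that position 13 arrived. After annealing, the first six to eight nucleotides are apparently clipped off by an endonuclease, and my tag sits in that piece. Sorting instead of drug selection won't change this, so perhaps only one green clone in ten would be tagged.

Could I cap the 5′ end? An internal cut bypasses a cap. Could I protect a stretch near the centre? That leaves cleavable bonds just behind the tag. Protection has to start at the tag and run towards the selected base.

So this is my plan.

1. I'll make position 13 a locked nucleic acid (LNA) and keep the tag as ordinary DNA.
2. For a change at position k, the three linkages from k to k+3 should be phosphorothioate. Mine are 4–5, 5–6 and 6–7, and all others stay phosphodiester. This is the line to check twice on the order.
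3. I'll pilot that oligo beside one with the same bases and no phosphorothioates. I'll transfect plenty of cells, because a 5′ mismatch lowers yield even without mismatch repair.
4. For each oligo, I'll measure green clones per cell transfected and sequence a sample to get p, the fraction with both changes. The product of those numbers tells me which oligo gives more useful clones.
5. I'll choose n so that Binomial(n, p) gives at least three tagged clones with 95% probability. That means seven clones if p is 0.7, against about sixty if it is 0.1. I'll keep spare wells.

I hope most clones will keep the tag, but the evidence is thin, resting on position 5 at a single reporter locus. My own pilot must set p for position 4. I also won't promise this to colleagues whose cells have working mismatch repair.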